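A microbiologist would expect an inhibitor of a sulfide-making enzyme to lower sulfide. Yet I read that aminooxyacetate can make cultures release more. It probably also attacks cysteine synthases, which use the same cofactor and consume sulfide, while other producers carry on working.

Neurons offer a companion case. Drugs against T-type calcium channels also flatten the dendrite's voltage spike, which should leave other calcium channels less active, so the T-type share probably comes out too large. In both, a neighbour's response is charged to the intended target.

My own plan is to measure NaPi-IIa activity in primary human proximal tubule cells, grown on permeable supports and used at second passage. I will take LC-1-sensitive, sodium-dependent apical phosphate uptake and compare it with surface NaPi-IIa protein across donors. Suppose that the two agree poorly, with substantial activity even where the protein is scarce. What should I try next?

Before changing antibodies, I should question an activity defined by a single drug, since anything else that responds will be folded in. My counterparts of the cysteine synthases are NaPi-IIb and NaPi-IIc, relatives that are inhibited directly. The direction, however, follows the dendrite, because they add to the signal. I could be crediting NaPi-IIa in cultures that hardly use it.

LC-1 is known to block all three SLC34 transporters, and in human kidney vesicles it overstates NaPi-IIa by around 20–40 percentage points. Culture changes transporter expression, so for my cells this remains a suspicion.

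I'll test matched wells with vehicle, NaPi-IIa-selective BAY-767 and LC-1, each with sodium-free blanks, titrating from 1 nM to 100 µM and checking that leucine uptake is unaffected. If I'm right, LC-1 should remove more at its plateau. I'll then assign that gap to NaPi-IIb/c and the resistant uptake to non-SLC34 routes, and plot only the BAY-767-sensitive part against protein.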